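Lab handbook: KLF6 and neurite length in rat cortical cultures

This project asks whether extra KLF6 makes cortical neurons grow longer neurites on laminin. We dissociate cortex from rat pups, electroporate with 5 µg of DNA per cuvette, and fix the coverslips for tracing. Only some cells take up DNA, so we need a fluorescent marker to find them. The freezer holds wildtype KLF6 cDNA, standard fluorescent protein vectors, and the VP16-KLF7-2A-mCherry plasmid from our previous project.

The usual shortcut is to swap KLF6 into the existing 2A vector. However, KLF6-2A-mCherry can lose most of KLF6's effect on growth, even though the closely related VP16-KLF7 works in that design. An active gene can then look inactive.

1. **Clone untagged, wildtype KLF6, with its stop codon, into a CMV vector.** This choice matters most, because it avoids the 2A penalty. No VP16 domain is needed.
2. Put EBFP in the same backbone, so that controls express an inert protein from equivalent DNA.
3. **Mix 1 µg of a separate EGFP plasmid with 4 µg of KLF6 or EBFP plasmid.** At this ratio, expect at least nine in ten green cells to express both, so cells with only the reporter barely dilute the effect.
4. Use pups at about postnatal day 7. Younger neurons already grow well, which can obscure a gain.
5. Fix after two to three days and trace βIII-tubulin in at least 200 EGFP-positive neurons per condition, because individual lengths vary widely.
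6. Compare culture means from at least three litters, since neurons sharing a culture are not independent replicates.
7. Immunostain to confirm that green neurons have elevated KLF6. Adjust the ratio if co-expression is poor.
8. If you need a linked reporter, run it beside untagged KLF6. From mean lengths, calculate (linked − control)/(untagged − control), and adopt it only if the answer is near one. Fluorescence and a correctly sized western band cannot establish full activity.
9. Repeat any negative result from a tagged construct with the untagged gene, since the design may be responsible.

The penalty's cause is unknown, and its size rests on limited evidence from one configuration. Use step 8 to judge reporter-first or IRES designs. Many proteins tolerate 2A, so keep constructs that are already functionally validated.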